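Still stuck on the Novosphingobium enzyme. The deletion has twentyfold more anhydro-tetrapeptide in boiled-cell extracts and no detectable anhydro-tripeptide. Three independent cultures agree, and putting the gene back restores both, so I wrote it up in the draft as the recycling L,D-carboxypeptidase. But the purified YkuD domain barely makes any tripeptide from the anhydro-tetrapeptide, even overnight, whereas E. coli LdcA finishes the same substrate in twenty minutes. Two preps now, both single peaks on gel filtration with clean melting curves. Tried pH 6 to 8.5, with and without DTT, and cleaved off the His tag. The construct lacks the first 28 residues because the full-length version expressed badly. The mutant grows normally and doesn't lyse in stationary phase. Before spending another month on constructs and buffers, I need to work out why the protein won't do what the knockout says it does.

Your protein is probably a periplasmic L,D-transpeptidase. These make tripeptide stems in the wall, and soluble fragments inherit that composition, so the deletion can mimic a recycling defect and still complement. Vanishing tripeptide fits, since a carboxypeptidase mutant can still get some from the wall. Drop the draft's recycling claim for now.

1. Search your LC-MS data for UDP-MurNAc-tetrapeptide. It should accumulate without the recycling carboxypeptidase, provided your Mpl accepts tetrapeptide.
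2. Compare wild-type and mutant sacculi for lost tripeptides and 3-3 crosslinks, then see whether enzyme restores them. Other transpeptidases could mask the loss.
3. Check whether those 28 residues encode a signal peptide, which would favour wall activity. If not, the construct may lack necessary residues or a partner, so test whether the truncation complements, and compare wild-type and mutant lysates on your substrate.
4. If still unclear, delete ampG in both backgrounds. A persisting anhydro-tetrapeptide difference suggests action before import. To test other soluble substrates, add enzyme to boiled mutant extract, with LdcA as a control.

Start with your existing data and the sacculi, and leave the buffers alone.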